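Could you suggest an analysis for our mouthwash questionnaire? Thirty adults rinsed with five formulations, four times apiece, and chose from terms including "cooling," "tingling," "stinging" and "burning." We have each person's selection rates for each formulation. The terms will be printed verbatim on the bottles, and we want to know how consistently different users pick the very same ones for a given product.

The usual approach is to correlate selection rates term by term, which can understate perceptual agreement when people give one sensation different names. Correlating each person's between-product distances addresses that. Your question, though, concerns the wording itself, so "stinging" versus "burning" is a real disagreement that distances could hide.

Go ahead and correlate the matching product-by-term rates for every pair of users. Report the mean, jackknifing users for a confidence interval. For each bottle, also report the share of users choosing each term, and favor those most widely chosen.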